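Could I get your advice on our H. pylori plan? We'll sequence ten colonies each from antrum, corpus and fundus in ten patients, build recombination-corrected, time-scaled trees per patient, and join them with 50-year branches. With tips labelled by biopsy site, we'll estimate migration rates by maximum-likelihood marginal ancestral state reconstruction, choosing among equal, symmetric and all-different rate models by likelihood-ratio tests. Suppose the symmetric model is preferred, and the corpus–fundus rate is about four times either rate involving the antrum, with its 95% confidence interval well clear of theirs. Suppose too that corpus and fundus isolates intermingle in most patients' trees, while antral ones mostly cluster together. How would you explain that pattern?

The first thing I'd ask is whether the method could have produced the ranking. Ancestral assignments can be uncertain at deep nodes, and a symmetric model constrains how changes are explained. However, the rates are fitted by summing over possible ancestral states, and nothing in that model favours corpus–fundus exchange. To create a fourfold difference, the method would have to invent many switches between those two sites or hide many involving the antrum. Your intermingled corpus and fundus tips and clustered antral tips show the same contrast without any reconstruction, across most patients and with equal sampling, so this explanation is unlikely.

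The 50-year joining branches are artificial, and could affect the absolute rates and root states. But they carry little information compared with the many short branches within patients, and they cannot make tips intermingle. They are unlikely to change the ranking.

I would therefore read the pattern as real compartmentalisation that follows stomach physiology. Corpus and fundus are adjoining regions with the same acid-secreting oxyntic mucosa, so a lineage that thrives in one should establish readily in the other. The antrum has different glands, few parietal cells, and different local acidity and mucus conditions. Migrants crossing that boundary probably compete poorly against locally adapted residents already occupying the glands, so antral lineages mostly expand in place. Distance may contribute, especially between antrum and fundus, but the corpus borders both and exchanges much more with the fundus, which points towards habitat as well as proximity.

Your rates measure movement followed by successful establishment, so they cannot by themselves separate restricted transport from selection after arrival, and the symmetric fit does not prove equal flow in both directions. The likeliest explanation is that corpus and fundus form one well-connected niche, while the antrum holds a partly separate population.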